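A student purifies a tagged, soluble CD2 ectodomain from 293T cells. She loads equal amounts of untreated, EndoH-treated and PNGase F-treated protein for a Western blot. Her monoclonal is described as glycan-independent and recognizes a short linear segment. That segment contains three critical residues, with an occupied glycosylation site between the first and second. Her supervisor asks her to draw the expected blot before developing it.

1. What should she draw in the PNGase F lane?

She should draw a dashed outline at backbone mass, marked "protein present, detection uncertain." A heavy band would assume that digestion merely uncovers the peptide. It also converts the glycosylated asparagine to aspartate, and a negative charge between critical residues may abolish binding. Neither glycan independence nor the site's absence from the contact list excludes this.

2. Should the EndoH lane look the same?

No, it may well remain detectable, because the asparagine survives with one sugar attached. Mixed glycans can produce a smear reaching down toward backbone size, while mainly complex glycans move little. She must check which applies to her preparation.

3. How could she interpret an empty lane?

She should stain the same digests for protein, with an enzyme-only lane alongside, and probe a second blot for the tag. If both reveal the product, recognition has failed. Two blank blots call for a transfer check, and a missing stained band suggests protein loss. These controls matter because the prediction rests on slim evidence and antibodies differ.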